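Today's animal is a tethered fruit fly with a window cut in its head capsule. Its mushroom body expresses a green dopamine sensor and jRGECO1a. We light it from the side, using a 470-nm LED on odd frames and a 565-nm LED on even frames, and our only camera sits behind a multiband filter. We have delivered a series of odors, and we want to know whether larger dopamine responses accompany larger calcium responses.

You might reason that green sensors hardly absorb at 565 nm, so the even frames must be safe. But the number on an LED describes only its main peak. Phosphor-converted models have another near 425 nm, and bandpass filters block over a limited range. Any violet that escapes lights up the dopamine sensor, and you count that glow as calcium. It can shrink red ΔF/F and manufacture agreement between channels.

Start, then, with the full spectra of both lamps and their filters. With side illumination, no dichroic will rescue you.

Next comes the step I most want you to remember. Mount a 450-nm longpass on the 565-nm source, and look at a fly carrying only the dopamine sensor, with and without it. Does the image darken more than the glass alone would explain? Then you had a leak, and those odor recordings must be redone. I can't give you a dependable size for it, which is why you measure. You could omit this filter with lasers, proven violet blocking or red-only detection.

Now calibrate, using purified green protein, purified red protein and plain buffer. Vary power and exposure, whose product is energy. For each protein, divide the unintended LED's energy by the intended LED's energy. At each such ratio, subtract the blank and plot unintended against intended fluorescence. That slope is C, and you want its value at your settings.

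Expect a lopsided answer. Very little green should remain in even frames, while several percent of the red may appear in odd ones, because blue excites jRGECO1a itself.

If your green signal is dim enough for that to matter, take F470 − C(red) × F565 before calculating ΔF/F. Otherwise, spare yourself the noise.

Last, vary C and watch the cross-correlation. A negative dip at zero lag warns that you've overdone it. Real coupling should survive, so don't force it away, and check surprises with a dopamine-insensitive sensor.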